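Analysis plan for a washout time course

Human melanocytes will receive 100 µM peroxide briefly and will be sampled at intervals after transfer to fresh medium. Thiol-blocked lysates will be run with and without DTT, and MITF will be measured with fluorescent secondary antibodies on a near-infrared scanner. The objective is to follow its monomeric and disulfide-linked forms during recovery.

Plotting lost monomer fluorescence as complex formation would assign MITF to sizes where it was never measured. After peroxide, the band fades even though most MITF detected on reducing the separated lane ran close to monomer size. A linear scanner cannot correct that. Wherever lane totals fall, we will treat a replicate gel lane with 500 mM DTT (15 minutes, 65 °C), run it at right angles into a reducing gel and blot. Large complexes possibly escape recovery, so we will not plot fractions. For each time, we will record monomer on the diagonal and complex-derived spots below.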